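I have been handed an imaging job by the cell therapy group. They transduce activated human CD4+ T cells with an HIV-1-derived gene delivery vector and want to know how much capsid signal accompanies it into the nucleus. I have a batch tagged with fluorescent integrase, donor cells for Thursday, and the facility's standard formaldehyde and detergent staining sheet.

I would normally follow that sheet, but CPSF6 covering nuclear capsids would make them look uncoated. Unlike HeLa-derived cells, where either remedy works, these need PF74 plus methanol. I'll try 15 µM PF74 on live cells for 2 hours, then formaldehyde, then 10 minutes of ice-cold methanol, piloting each treatment separately too. I'll keep the briefest pulse that works and check against DMSO for missing nuclear spots, since labs disagree there. PF74 can open and relocate capsids, so my integrity, position and DNA exposure measurements need untreated cells.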